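A Rorc reporter is meant to let immunologists count rare innate lymphoid cells in mice by making them fluoresce. But the far commoner T cells glow too, and those displaying little T cell receptor escape the usual exclusion. The count swells until an independent marker, CD5, exposes them. Showing that your cells carry a label never shows that they alone do.

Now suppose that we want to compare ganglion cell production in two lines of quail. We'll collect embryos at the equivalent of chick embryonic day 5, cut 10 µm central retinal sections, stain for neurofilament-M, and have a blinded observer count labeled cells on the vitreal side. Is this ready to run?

Again we are naming cells by a label that their relatives might share, and any that do will join the total. Neurofilament-M is our reporter, other young neurons are our T cells, and position is our leaky exclusion. A line that simply makes more neurons could seem to favor ganglion cells.

In chick, precursors of every neuronal class transiently express neurofilament-M and RA4, and amacrine and horizontal precursors also move vitreally. In quail that is a suspicion, so run a pilot first. Co-stain for Prox1 and AP2α, which should reveal horizontal and amacrine cells among those labeled. Then try the chick rule, counting Islet1-positive, Prox1-negative nuclei, and verify in both lines that these lack AP2α. If either line reaches the equivalent of day 6, remove cholinergic amacrine cells too, by staining for choline acetyltransferase.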